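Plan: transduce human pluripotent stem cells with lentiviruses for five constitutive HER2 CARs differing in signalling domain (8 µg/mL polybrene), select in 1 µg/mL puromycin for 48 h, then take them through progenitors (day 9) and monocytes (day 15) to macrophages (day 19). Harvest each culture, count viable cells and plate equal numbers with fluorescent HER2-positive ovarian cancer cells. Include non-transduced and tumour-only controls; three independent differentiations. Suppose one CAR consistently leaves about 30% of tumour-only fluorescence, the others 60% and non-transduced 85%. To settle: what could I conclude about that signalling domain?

The receptor is present from the stem cell stage, so it could influence what the cells become. Puromycin removes non-transduced cells, differentiation may divert some survivors into other lineages, and harvesting leaves the most adherent behind. Counting viable cells corrects for yield, but equal numbers need not contain equal proportions of macrophages.

That imbalance would have to be large. Relative to non-transduced cells, the best CAR gives ln(85/30), or about 1.04 units of suppression, and the others ln(85/60), or about 0.35. Purity alone would therefore require roughly a threefold difference, such as 90% macrophages against 30% in all four rivals, in every differentiation. Integration effects should average out across polyclonal pools. Domain-specific tonic signalling could shift maturation, but so large a shift is unlikely in cultures that all progress through monocytes to macrophages. Staining the harvest for CD14, CD11b and CAR would document both purity and retained expression.

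The fluorescence then passes from living tumour cells into debris or macrophage lysosomes, where some may persist. That would tend to understate clearance. Signal also falls relative to controls when tumour cells divide less, so the final number combines killing with growth inhibition.

The supported conclusion is that this domain gives the most effective antitumour cell product of the five in this backbone and protocol, leaving half as much tumour signal as its rivals. It is the one to advance, although the assay does not establish whether the advantage comes from phagocytosis, receptor expression or a more activated macrophage state.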